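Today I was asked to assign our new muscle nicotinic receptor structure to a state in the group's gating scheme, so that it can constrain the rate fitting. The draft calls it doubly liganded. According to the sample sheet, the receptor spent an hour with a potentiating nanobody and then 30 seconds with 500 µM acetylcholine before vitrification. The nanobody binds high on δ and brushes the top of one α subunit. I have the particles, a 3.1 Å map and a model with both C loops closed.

The assignment depends on how many acetylcholines are bound, and so far that number comes from concentration and lid position. Neither settles it. The nanobody arrived first and favors the agonist-bound shape, so it could have shut an empty pocket from where it sits. This might be a singly liganded receptor with two closed lids, in which case I would be constraining the wrong state.

Here is what I need to do.

1. I will list all nanobody contacts, however slight. The α subunits carry the lids, so the brush against α matters more here than the large footprint on δ. My prediction is that this α's pocket may be vacant while the other is filled.
2. I will strip out any inherited ligands and refine in C1. Once the threshold shows strong acetylcholine at the untouched α, I will hold it fixed and look at the touched one. Absence only counts if the surrounding aromatic side chains are equally clear.
3. I will record tilt and loop C closure against agonist-bound and antagonist-bound structures, preferably with silent binders. Those measurements describe conformation, and I will keep them out of the ligand count.
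4. I will request matched grids with acetylcholine added before nanobody, with both incubations timed. A closed pocket that is vacant only in the original order would point to blocked entry. Vacancy in both would send me to competition, negative cooperativity or weak local resolution.
5. I will compare the result with binding and washout measurements, remembering that positive coupling does not prove a site filled within 30 seconds.

There is little direct evidence for this mechanism, and a fast-dissociating nanobody or rapid equilibration would make it less likely. Blank density could also hide low occupancy. Until these checks are done, I will mark the ligand count as unresolved and keep the structure out of the fit.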